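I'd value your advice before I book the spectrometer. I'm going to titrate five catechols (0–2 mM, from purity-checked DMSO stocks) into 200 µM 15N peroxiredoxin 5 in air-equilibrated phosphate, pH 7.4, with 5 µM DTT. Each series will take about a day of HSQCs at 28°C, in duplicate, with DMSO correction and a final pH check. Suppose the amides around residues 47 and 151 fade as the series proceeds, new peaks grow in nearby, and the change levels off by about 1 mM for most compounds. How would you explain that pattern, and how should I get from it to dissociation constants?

An HSQC reports amide environments, whatever changes them. Residues 47 and 151 are the catalytic cysteines of peroxiredoxin 5, which form a disulfide on oxidation, so I have to ask whether this could happen without binding.

Catechols autoxidise at pH 7.4, producing peroxide and quinones. The sample holds roughly 250 µM oxygen, with more in the headspace, while 5 µM DTT can regenerate only 2.5% of the protein. Converting a fifth of 1 mM catechol could oxidise all of it, which is plausible over a day. Because dose and time rise together, running out of reduced protein would resemble saturation, reproducibly.

Could it be slow-exchange binding? Such small, weak ligands usually exchange quickly and make peaks move gradually. Fading and new peaks at both cysteines fit covalent change much better.

I would read this as disulfide formation, possibly with quinone adducts, and would not fit dissociation constants. Before booking, I would compare a peroxide-treated sample, test whether excess DTT reverses the change, and check intact mass for adducts. Then I would titrate fresh, degassed samples with several millimolar DTT or TCEP, fitting only time-independent, reversible shifts to a binding equation that allows for ligand depletion.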